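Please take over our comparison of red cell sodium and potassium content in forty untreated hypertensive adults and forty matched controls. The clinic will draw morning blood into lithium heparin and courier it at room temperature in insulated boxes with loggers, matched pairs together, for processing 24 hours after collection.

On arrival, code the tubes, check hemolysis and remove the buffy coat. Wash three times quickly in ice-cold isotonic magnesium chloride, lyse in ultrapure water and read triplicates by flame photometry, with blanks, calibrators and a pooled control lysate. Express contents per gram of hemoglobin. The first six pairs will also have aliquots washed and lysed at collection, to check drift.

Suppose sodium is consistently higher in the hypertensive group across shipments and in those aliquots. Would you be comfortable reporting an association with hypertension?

The day in transit deserves the closest look. Blood starts with roughly 5 mmol/L glucose and loses a few tenths per hour at room temperature, so it could run out before processing. Cooling also slows the sodium pump more than the inward leak. A net gain of just 0.1 mmol per litre of cells per hour would add over 2 mmol/L to a starting value of roughly 8, rivalling a plausible group difference. Shipping pairs together equalizes temperature, but leakier cells in one group could still produce a difference that was absent in circulation.

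Your aliquots lysed at collection test that explanation directly. If storage created the difference, it should be missing from those samples, yet you find it there too. Six pairs cannot establish its size precisely, but their agreement with the shipments makes a purely transport-driven result unlikely.

Plasma carryover could matter because plasma contains nearly twenty times the cellular sodium concentration. However, three washes at roughly twentyfold dilution each reduce 140 mmol/L to about 0.02, and a few minutes in ice-cold magnesium chloride allow little internal sodium to escape. Lithium from the anticoagulant can exchange for cell sodium, but at roughly a millimole per litre it competes with abundant plasma sodium, and it has almost no time to act in the immediate aliquots. Swelling does not itself change sodium per gram of hemoglobin, while modest hemolysis removes both together.

Yes, I would be fairly confident reporting an association between hypertension and higher red cell sodium content, and I would go ahead as planned. The risk that handling created the finding appears low. The full cohort estimates the difference after 24 hours, and the immediate aliquots support its presence at collection, although its size may differ and neither establishes causation.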